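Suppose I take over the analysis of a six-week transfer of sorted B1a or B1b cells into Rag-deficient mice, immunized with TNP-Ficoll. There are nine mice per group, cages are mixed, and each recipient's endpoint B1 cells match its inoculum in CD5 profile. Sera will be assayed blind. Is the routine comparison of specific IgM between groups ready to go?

Weeks separate the sort from the readout, which makes me ask whether the group names still describe the animals. If one population turns into a mixture, its recipients can borrow the other's performance. B1a recipients can gain B1b cells and so obscure a difference in antibody. Reports conflict, which is why each experiment needs its composition checked, and why mixed recipients call for relating IgM to separate B1a and B1b counts.

But that problem requires the composition to have changed, and here every mouse retains its sorted phenotype. The question is already answered, and the groups mean what their names say.

I'll go ahead with the routine plan, measuring TNP-specific IgM, using total IgM to confirm reconstitution, and comparing log titers between groups with the mouse as the unit.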